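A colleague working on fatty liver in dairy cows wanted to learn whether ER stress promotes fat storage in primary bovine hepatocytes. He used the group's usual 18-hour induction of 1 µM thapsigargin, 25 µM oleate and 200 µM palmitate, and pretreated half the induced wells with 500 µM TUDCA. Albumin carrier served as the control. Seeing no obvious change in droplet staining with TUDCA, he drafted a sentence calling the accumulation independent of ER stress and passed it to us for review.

The sentence should wait until he has tried less palmitate. A load chosen for strong staining can leave a chemical chaperone with no visible effect, even when the cells look healthy and the same dose would work at a lighter load.

His carrier control also cannot show how much lipid thapsigargin added. At high loads, fatty acids alone may account for over half the signal, so even perfect reversal of thapsigargin would leave bright wells. That only partly explains why rescue disappears. The combined stress might also overwhelm TUDCA, but that idea is untested.

We recommend repeating the work this way.

1. Use palmitate at 0, 50, 100 and 200 µM, naming the lower two as the primary comparisons. Retain 25 µM oleate throughout, since thapsigargin by itself yields little lipid.
2. Give each load four treatments: fatty acids only, added thapsigargin, added TUDCA, and both drugs. Keep the present doses and give TUDCA first. Carrier and each drug without fatty acids bring the total to 19 groups, or 57 wells in triplicate.
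3. Measure lipid per cell at 18 hours. Call fatty acids alone F, fatty acids with thapsigargin S, and the same with TUDCA R. Thapsigargin's share is (S − F)/S, and the portion reversed is (S − R)/(S − F). Disregard the second ratio when S barely exceeds F.
4. Verify that nuclear counts hold steady, and see whether TUDCA lowers lipid without thapsigargin.
5. Assay CHOP and spliced XBP1 in parallel wells at about 4 hours, before they fade. Unless TUDCA lowers them, unchanged lipid is uninformative.
6. Repeat with independent cell preparations at the lightest load where S clearly exceeds F.

These concentrations rest on one human donor line, so his pilot must locate the bovine range. Rescue limited to light loads would support an ER stress contribution there, allowing for TUDCA's other actions.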